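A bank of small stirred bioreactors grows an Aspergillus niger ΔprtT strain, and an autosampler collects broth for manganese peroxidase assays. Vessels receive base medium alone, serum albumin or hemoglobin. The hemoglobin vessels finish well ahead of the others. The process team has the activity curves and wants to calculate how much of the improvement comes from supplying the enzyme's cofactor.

Let U be blank-corrected activity without supplement. Hemoglobin contributes a protein effect P and a further heme effect C, giving H = U + P + C. A heme-free protein contributes its own effect Q, giving S = U + Q.

It follows that H − S = C + (P − Q). This difference measures heme's contribution only if the proteins work equally well. Albumin's Q is small, so the gap can be large even when C is zero. Soy and milk can give a much larger Q, even without prtT.

The useful quantity is therefore F = (S − U)/(H − U), the fraction of the gain achieved without added heme. When F is about one or more, added heme is dispensable. A low F alone does not prove heme limitation.

To measure F, run autoclaved soy protein at 5 g/L and skim milk at 7.5 g/L against base medium and filtered hemoglobin at matched protein doses. Include 5 g/L casamino acids throughout, and compare same-day samples over four days. Published outcomes disagree, so check your reactors with fresh hemin, with and without protein, and prioritize heme only if activity rises.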